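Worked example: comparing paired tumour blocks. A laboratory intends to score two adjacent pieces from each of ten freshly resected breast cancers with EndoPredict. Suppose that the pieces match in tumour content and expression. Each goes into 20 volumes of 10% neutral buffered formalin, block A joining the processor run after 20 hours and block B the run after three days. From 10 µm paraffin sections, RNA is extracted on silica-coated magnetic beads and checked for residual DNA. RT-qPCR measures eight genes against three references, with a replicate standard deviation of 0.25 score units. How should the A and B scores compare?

Formalin preserves tissue by cross-linking proteins and modifying nucleic acids. Longer fixation leaves somewhat less RNA available for reverse transcription, although heating and protease digestion during extraction release much of it. EndoPredict is designed for this material. It amplifies short sequences and expresses each of its eight genes relative to three references measured in the same extract.

The one difference to weigh is the extra 52 hours that block B spends in formalin. This could raise its raw Ct values a little, but a rise shared by targets and references disappears on normalisation. If both are delayed by one cycle, for example, their difference is unchanged. Moving the score would require markedly unequal damage between transcripts, or so little usable RNA that some became unmeasurable. Neither is likely here, because both pieces enter ample buffered fixative while fresh, and both times fall within the usual 6 to 72 hours for breast specimens.

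The A and B scores should therefore agree closely. With a replicate standard deviation of 0.25, a paired difference has a standard deviation of 0.25 × √2, or about 0.35. Roughly 95% of pairs should lie within 0.7 units, and the mean difference across ten tumours should be within roughly 0.2 units of zero. Each pair should receive the same risk classification, unless its score lies so near the cut-off that ordinary replicate variation carries it across.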